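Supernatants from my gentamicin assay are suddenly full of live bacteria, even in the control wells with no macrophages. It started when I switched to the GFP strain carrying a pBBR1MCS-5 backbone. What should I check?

The plasmid is almost certainly the cause, because pBBR1MCS-5 carries a gentamicin resistance gene. Your extracellular bacteria now survive the killing step, which is why they also grow without macrophages.

To confirm it, incubate the GFP strain and its plasmid-free parent in assay medium with your usual gentamicin dose, then wash and plate. Only the parent should die. If both survive, make fresh gentamicin and check your cultures and medium for contamination.

The quickest fix is amikacin, which this marker generally doesn't protect against. Start with 100 to 200 µg/ml for an hour, then 10 to 20 µg/ml for maintenance, after checking that it gives at least 99.9% killing in cell-free wells. Use it for every strain you compare, and wash well before lysis to avoid carryover onto the plates. Raising the gentamicin dose is unlikely to work reliably.

If you need to match earlier gentamicin data, move GFP to pBBR1MCS-2, which uses kanamycin selection, or use a chromosomal label. Check that marker too, as many mini-Tn7 constructs also confer gentamicin resistance. If you only need colony counts, simply go back to the parent.

I'd repeat the assays done since the switch, because those lysate counts include extracellular bacteria. In longer runs, check that recovered colonies are still green, since the plasmid can be lost without selection.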